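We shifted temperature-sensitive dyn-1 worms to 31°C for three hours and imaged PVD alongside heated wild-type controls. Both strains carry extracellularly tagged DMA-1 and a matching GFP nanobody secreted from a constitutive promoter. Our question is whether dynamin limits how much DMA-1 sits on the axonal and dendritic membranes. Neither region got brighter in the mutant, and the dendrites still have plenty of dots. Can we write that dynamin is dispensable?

Signal from a continuously secreted nanobody marks receptor that has been on the surface at some point, including receptor now in vesicles. That internal GFP can dominate despite quenching and proteolysis. A successful block may therefore dim PVD, or change little while old vesicles remain fluorescent, so your images cannot rule out dynamin.

1. Locate the control signal first. Add up GFP in dots and in diffuse membrane, and check the dots against RAB-7 and AP-2 to separate late endosomes from surface clusters. If vesicles dominate, brightening is the wrong test.
2. Measure dots per micron and total intensity separately for the axon initial segment and dendrites. Losing dots supports an endocytic origin, but keeping them does not exclude one. Evidence on acute blocks in PVD is mixed and largely qualitative, so rely on your own counts.
3. Where dots persist, verify the block with a known dynamin-dependent cargo. Add a cytoplasmic red tag, since red dots that are also green indicate surface exposure, and try an AP-2 mutant.
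4. Judge receptor distribution with a direct endogenous tag.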